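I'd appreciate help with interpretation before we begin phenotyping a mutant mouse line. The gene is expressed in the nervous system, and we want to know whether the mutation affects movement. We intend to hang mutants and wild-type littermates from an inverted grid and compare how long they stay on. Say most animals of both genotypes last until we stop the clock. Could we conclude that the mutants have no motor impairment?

Put the same animals on a thin rod before drawing that conclusion. Similar grid times can conceal a large deficit, as they do in Atp1a3 +/D801Y mice on C57BL/6NCrl, which fall from a rod much sooner than wild types. Those mutants are less mobile on the grid and sometimes hook their hind paws and wrap their tails, which probably helps them remain there. Your line may behave differently, and this is how to find out.

Start by filming the grid trials so that you can see feet and tails. Score how much each mouse moves and whether it hooks or wraps, along with its time. Either a different way of holding on or a majority reaching the cutoff calls for the rod, so your supposed result would qualify.

Have half of each genotype take the rod first and half the grid first, with a rest between tests. Use a metal rod 3 mm thick and 36 inches long, secured between posts 24 inches above a padded surface. Reproduce all of that before varying anything, as the task alters support, height and movement demands at the same time.

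Allow three attempts of no more than 60 seconds each. Note the time to fall, whether the hindlimbs come up, and travel along the rod. Wild types typically work their way upside down toward a post, and getting there should be scored as a success, never as a short hang.

Should the mutants fall earlier from the rod while matching controls on the grid, they have a deficit that grid time misses. It could reflect weakness, but also poor coordination, poor trunk control or dystonia. Report it as a motor deficit, lengthen the grid test to several minutes to check your cutoff, and use a grip meter to help decide whether strength is involved.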